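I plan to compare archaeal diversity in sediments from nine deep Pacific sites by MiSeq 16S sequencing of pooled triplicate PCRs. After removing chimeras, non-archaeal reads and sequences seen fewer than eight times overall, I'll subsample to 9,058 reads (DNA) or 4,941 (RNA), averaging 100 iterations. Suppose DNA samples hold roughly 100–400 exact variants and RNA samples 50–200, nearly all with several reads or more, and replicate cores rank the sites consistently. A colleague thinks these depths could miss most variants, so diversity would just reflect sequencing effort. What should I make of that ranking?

Your colleague's concern would apply if new variants were still appearing rapidly at your chosen depths, so the useful evidence is how many variants are barely detected. You have roughly 23 to 90 reads per variant for DNA and 25 to 100 for RNA. Averages can hide a long tail, but nearly all your variants have several reads or more. If most of the community's variants lay just beyond detection, you would expect many to appear only once or twice. A variant at 0.1% should give about nine DNA reads or five RNA reads, and would be missed less than 1% of the time.

The eight-read filter deserves a thought, because removing rare sequences can make sampling look more complete. However, it applies to totals across the dataset, and retained variants can still turn up as singletons in individual subsamples. Few do. Extremely rare organisms remain outside your measurement, but to reverse the ranking they would have to be numerous and concentrated at your apparently poorer sites, and nothing here suggests that. They would also contribute little to Shannon or Simpson diversity.

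I would accept the ranking as a real difference in the diversity of archaeal variants recovered by this assay. Effort is equalised, the retained variants are well sampled, and independent cores agree. Show the rarefaction curves, which should be close to flat, state the abundance filter, and rank DNA and RNA separately because their depths differ. Deeper sequencing is unlikely to change the order materially.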